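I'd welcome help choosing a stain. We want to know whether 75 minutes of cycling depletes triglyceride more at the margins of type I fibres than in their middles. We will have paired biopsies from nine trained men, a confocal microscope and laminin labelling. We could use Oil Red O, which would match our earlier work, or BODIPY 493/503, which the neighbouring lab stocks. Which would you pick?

What decides it for me is that you are dividing a cell into parts. Two stains can agree on the overall direction of a change while disagreeing on its location, because each has its own pattern of missed targets and stray signal. Keeping to a familiar method preserves that pattern along with your comparability.

For your margins, the possible stray signal is membrane lipid taking up Oil Red O. For your middles, it is possible that droplets disappear into its background. Those explanations remain unproven, but the likely error is towards answering yes to your question, even if both regions lose the same proportion.

Choose BODIPY. Expect it to reveal roughly twice as many droplets or more, with less of the lipid at the edge. After moderate cycling it can show similar losses across the fibre where Oil Red O shows a marginal loss only. The evidence is limited, and BODIPY may have biases of its own, but it is the better choice for location.

Put each pair of biopsies on one slide, fix, and label fibre type and laminin. Then stain for 20 minutes away from light and image by the next day. Express stained area as a percentage of each region's area, and test whether the change over time differs between regions.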